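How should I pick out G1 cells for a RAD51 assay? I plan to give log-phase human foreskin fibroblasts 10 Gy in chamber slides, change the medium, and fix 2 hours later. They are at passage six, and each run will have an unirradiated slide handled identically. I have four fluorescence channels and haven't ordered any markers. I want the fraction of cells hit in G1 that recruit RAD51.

Best answer: Most people would warn you about spontaneous foci, but your unirradiated slides will measure those. Look instead at the wait between hitting the cells and identifying them. A stain tells you what a cell has become, and if cells move between states while you wait, an effect that began in one is booked to the next.

Your cultures are cycling, so a cell hit in G2 or mitosis may yield two damaged G1 cells by fixation, pushing your fraction too high. Don't count on the G2 checkpoint to stop them all. Such daughters probably supply much or all of the G1 RAD51 signal at this dose and time, although the evidence is narrow and indirect. They are 2N, lack CENP-F and miss a short EdU label, so those markers alone won't do.

You need a parallel culture with mitosis blocked. Set up sham and irradiated slides, each with vehicle or 50 ng/mL nocodazole. Add it 1 hour before irradiation and keep it there until fixation, including in your replacement medium. Keep EdU present too, and use your channels for DNA, EdU, CENP-F and RAD51. Reject cells that are labelled with EdU, CENP-F-positive, mitotic or 4N, since cells slipping out of arrest can resemble G1.

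Score about 200 G1 nuclei per set in each of three experiments, and check that irradiated S/G2 cells still make foci in the drug. The number you want is the positive fraction in irradiated nocodazole slides minus that in nocodazole shams.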